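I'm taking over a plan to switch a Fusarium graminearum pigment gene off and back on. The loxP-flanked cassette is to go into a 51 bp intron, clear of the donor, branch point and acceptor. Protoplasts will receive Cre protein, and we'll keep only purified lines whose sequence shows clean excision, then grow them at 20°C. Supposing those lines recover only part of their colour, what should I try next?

Everyone would suggest more Cre, but lines with sequence-verified excision have nothing left for it to remove.

I should look at what a perfect reaction produces, which is a miniature element permanently enlarged. Cells may handle such an element poorly, probably because its signals are now differently spaced or folded away. Repeating the procedure just recreates the same obstacle.

My intron would grow to at least 85 bp and contain a potential hairpin. If that causes the weak colour, screening more colonies would waste weeks, and I might wrongly decide that the gene can't be restored.

So I would change the site. A loxP scar can substantially handicap a gene from a short intron with every splice signal present, yet be nearly innocuous just upstream of the start codon. The cassette can switch a gene off from either. I'd have the arms meet about 7 bp before a well-supported start codon, with no deletion, minimal cloning sequence and no added ATG.

Outcomes elsewhere are inconsistent, so I'd first confirm that the new insertion removes colour. Then I'd compare several excisants from each design with the wild type and disrupted parents, using equal inocula. If placement is responsible, the upstream lines should colour sooner and more deeply.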